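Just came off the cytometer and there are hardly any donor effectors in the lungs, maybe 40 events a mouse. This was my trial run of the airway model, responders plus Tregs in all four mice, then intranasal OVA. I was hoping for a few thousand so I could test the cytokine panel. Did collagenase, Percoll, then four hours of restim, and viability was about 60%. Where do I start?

Start with a responders-only group. All four mice got Tregs, so 40 events could simply mean suppression worked, and mice without Tregs are better for testing your panel anyway.

Processing loss comes next, given 60% viability. Skip Percoll, digest for 30 to 45 minutes with DNase, and count donors with beads before and after restimulation, acquiring the whole sample. In today's files, loosen the CD3 and CD4 gates, since restimulation can lower both.

Take mediastinal nodes and spleen too. Few donors anywhere suggests failed transfer or rejection, while undivided donors suggest poor OVA delivery. Expansion in the node alone points to recruitment or lung processing, or possibly to OVA-specific Tregs holding responders there, so compare counts at all three sites between groups. Naive responders generally need an adjuvant or prior priming, then about three daily challenges. Meanwhile, test the panel on cultured effectors.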